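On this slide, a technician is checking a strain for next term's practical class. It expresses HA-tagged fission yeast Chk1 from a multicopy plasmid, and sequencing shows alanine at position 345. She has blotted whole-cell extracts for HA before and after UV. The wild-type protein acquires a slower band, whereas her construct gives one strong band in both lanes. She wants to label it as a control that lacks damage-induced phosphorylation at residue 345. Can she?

Recall when a single band should worry us. If a mutant still has serine 345, a small share of its molecules may be phosphorylated without producing a visible shift, particularly with multicopy expression. A shifting wild type next door does not exclude that. For such a mutant, we would immunoprecipitate from 10 mg of extract and blot for phospho-S345 and the tag before calling it negative.

But look at her sequencing result. Alanine has no side-chain hydroxyl group to accept a phosphate. There can be no faint population phosphorylated at that position, however much protein she concentrates.

So she makes the routine checks. The construct gives a band of the expected size, which shows that it is expressed. Wild type shifts, which shows that the irradiation worked. Her construct stays put, as S345A should. She can write the label and freeze the strain today. She should keep the words "at residue 345" on that label, because her claim does not extend to other sites in the protein.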